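"Nearly ninety percent viable, so undamaged" is a poor reading of thawed cartilage microtissue. Its whole surface can die, probably from a sudden drop in protein osmotic pressure, while the far more numerous interior cells keep the score high.

Similarly, the Canadian FRAX calculator treats previous fractures as one category. Someone with an old clinical spine fracture receives an underestimate of major fracture risk. Both summaries submerge a distinctive part in a larger group.

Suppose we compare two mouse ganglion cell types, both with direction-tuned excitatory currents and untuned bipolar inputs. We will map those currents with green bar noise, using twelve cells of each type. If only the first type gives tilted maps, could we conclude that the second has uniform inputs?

Match the parts:

- The viability score or risk category corresponds to the summed current.
- Surface cells or spine-fracture patients correspond to inputs with distinctive fields.
- The remaining cells or patients correspond to overlapping inputs driven by the same bar.

The second type could therefore be falsely labelled uniform. Its maps argue only against a timing gradient.

Remember that, in simulations, size, orientation and surround differences each rival kinetics as a source of selectivity while leaving the postsynaptic map unremarkable. As with microtissues, look at the parts directly. Make glutamate imaging of single inputs the primary comparison, measuring space and time with several bar orientations. Sum the fitted inputs, equalize one property at a time, and see how much selectivity each type loses.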